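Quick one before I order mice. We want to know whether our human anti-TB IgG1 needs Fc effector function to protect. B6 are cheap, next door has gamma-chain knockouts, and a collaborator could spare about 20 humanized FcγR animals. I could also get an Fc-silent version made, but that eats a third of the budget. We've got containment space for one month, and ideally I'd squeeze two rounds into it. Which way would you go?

I'd pay for the Fc-silent antibody and run one well-powered round in B6. Human IgG1 engages mouse Fcγ receptors well enough for this, and comparing two antibodies in one strain tests your question directly. A day 14 harvest is workable in B6, but two sequential rounds would leave almost no time for acclimation or turnaround.

Use three groups of 12: intact antibody, Fc-silent antibody and an irrelevant human IgG1, plus four mice for day-one counts. That gives about 80% power for half-log differences at an SD of 0.35, allowing for three comparisons. Keep any regimen that has already protected. Otherwise, start with 0.5 mg intraperitoneally the day before a standard low-dose aerosol, repeat weekly, and plate lungs and spleens at day 25 to 28. Two cohorts infected a few days apart and harvested at day 21 would give you some replication within the month.

Ask for LALA-PG, since plain LALA retains some activity in mice. Before your slot starts, confirm matching antigen binding and low endotoxin, and save terminal serum to compare exposure. If the intact antibody beats both the control and the silent version, effector function contributes, although LALA-PG won't separate Fcγ receptors from complement. If the intact antibody doesn't protect, the comparison tells you nothing, so if you've never seen protection in vivo, establish that before buying the variant.

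The humanized mice are the better choice if your protection data came from that strain, but 20 across three groups will only reveal a large effect. Give them one round of about 21 days with repeat dosing, since their lung burdens can lag behind B6 at two weeks and may leave less room to see protection. I'd otherwise save them for confirmation. The knockouts are the fallback if the variant can't arrive in time. They need their own control antibody group alongside both B6 groups, because losing the gamma chain also disrupts receptors such as Mincle and can alter TB infection itself.

Before ordering, check that you can keep containment incubator access for three to four weeks after harvest, because the plates will outlast your month.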